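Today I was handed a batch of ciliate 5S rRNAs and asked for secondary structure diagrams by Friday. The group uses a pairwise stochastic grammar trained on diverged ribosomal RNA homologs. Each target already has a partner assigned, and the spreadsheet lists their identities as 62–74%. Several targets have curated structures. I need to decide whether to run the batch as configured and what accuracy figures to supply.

My first thought is whether these partners could make the grammar predict too many pairs. That can happen when a model trained on diverged homologs receives identical sequences. It apparently takes conservation as a sign of pairing, and with every loop conserved, it adds pairs that lower precision without improving sensitivity. If I had only exact copies, I would use the single-sequence grammar.

But these partners are 62–74% identical to their targets. Roughly a third of the positions differ, so the model has real patterns of conservation and substitution to work with. The whole batch also falls within the roughly 55–80% range where a second sequence should be most helpful. I have no reason to replace partners or add a self-comparison run.

I will run the batch as configured and draw each target's predicted structure. For the curated targets, I will give the usual sensitivity, which is correct pairs over reference pairs, and positive predictive value, which is correct pairs over predicted pairs. Then I can send the diagrams.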